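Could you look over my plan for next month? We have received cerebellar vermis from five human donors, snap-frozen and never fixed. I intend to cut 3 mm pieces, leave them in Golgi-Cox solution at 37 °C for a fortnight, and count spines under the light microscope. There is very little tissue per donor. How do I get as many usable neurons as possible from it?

Replace the incubator with an ice-water bath. Thawed, unfixed brain digests itself when warm, so at 37 °C, or even room temperature, expect only a fraction of the neurons and far fewer spines. Put barely thawed pieces straight into chilled solution, and keep the sealed jars dark and iced for 30 days, because filling is slower in the cold. Renew with chilled solution on days 1, 8, 15, 22 and 28. You will sacrifice some dendritic reach. The supporting evidence is limited, so check spines and branching on a spare piece.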